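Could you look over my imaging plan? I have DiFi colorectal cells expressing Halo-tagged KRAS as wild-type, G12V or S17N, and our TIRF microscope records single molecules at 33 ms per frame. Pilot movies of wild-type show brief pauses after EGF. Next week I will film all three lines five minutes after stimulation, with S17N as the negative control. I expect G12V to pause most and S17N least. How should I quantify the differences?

A quick analysis would treat S17N as background, when it could give your highest value. Subtracting it would then make both other variants come out negative. KRAS pauses when it binds anything slow, including its own activator. Expect EGF-recruited SOS1 to be trapped roughly twice as much as BRAF. Because S17N clings to SOS1, it may well pause more than G12V, with wild-type last.

Change the control first, to wild-type in starved or EGFR-inhibited cells. Then list the partners of each variant and add matching movies, starting with SOS1 and BRAF. For a rough prediction, multiply the share of time KRAS spends in each free or bound state by that state's trapped fraction, and add the products.

Film before EGF and at matched times that include two and five minutes, because wild-type may be back at baseline by five. Keep labeling below one molecule/µm².

Begin the analysis with tracks of ten frames or more, counting a pause when a molecule stays within a 50 nm radius for at least five frames. Confirm that your localization precision supports those settings. Report paused time over tracked time, pause frequency and zone size. Give the immobile fraction separately, counting molecules whose 200 ms diffusion coefficient lies below the 95th percentile for dye fixed on glass.

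To identify the partner, compare whole distributions of zone size. S17N should resemble SOS1, with slightly larger zones than BRAF, but pause length will tell you little. Follow with two-color imaging, judging area-normalized KRAS–SOS1 pair distances against an inert membrane protein, and run a GTP pull-down. Heavy trapping near SOS1 with little GTP loading points to unproductive binding.

Other labs have had mixed results, and the effect may need very strong EGFR signaling. Verify SOS1 recruitment and the ranking in your own cultures, and knock SOS1 down before naming it as the cause.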